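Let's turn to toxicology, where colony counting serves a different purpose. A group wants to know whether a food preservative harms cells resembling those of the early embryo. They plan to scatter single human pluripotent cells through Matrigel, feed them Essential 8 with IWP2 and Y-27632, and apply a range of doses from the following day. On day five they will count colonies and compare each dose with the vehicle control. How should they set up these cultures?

Start with the control dishes, because every comparison rests on them. As planned, those dishes are likely to lose many cells without ever meeting the preservative. Y-27632 is insufficient for lone cells in a gel when the medium has no albumin, and Essential 8 has none. With few control colonies, counting noise can hide a modest toxic effect.

The remedy is to put 1% serum albumin, weight per volume, into the seeding medium along with 10 micromolar Y-27632. You could replace that pair with 10% CloneR and expect similar survival. Either way, include 2 micromolar IWP2. Use this medium both for the suspension that you mix with an equal volume of Matrigel and for the first feed. After 24 hours, switch to medium without albumin or CloneR, keep IWP2 and Y-27632, and begin dosing. Remember that albumin binds many chemicals, so handle every dish identically.

Will this help in every laboratory? Reports are mixed. Before using any preservative, count three untreated dishes with albumin and three without, and see whether your baseline improves.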